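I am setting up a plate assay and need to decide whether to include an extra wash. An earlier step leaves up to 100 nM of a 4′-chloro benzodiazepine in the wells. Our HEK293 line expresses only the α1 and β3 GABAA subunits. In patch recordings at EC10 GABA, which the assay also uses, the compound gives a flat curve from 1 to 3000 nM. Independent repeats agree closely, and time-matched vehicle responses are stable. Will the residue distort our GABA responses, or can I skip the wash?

Your data support skipping the wash. A flat benzodiazepine curve can mislead when potentiation through the classical site offsets inhibition elsewhere, and a 4′ halogen would ordinarily raise that concern. However, the classical site lies between an α and a γ subunit. Your cells express only α1 and β3, so they have no such potentiation to conceal an inhibitory effect. Repeating the curve in flumazenil would not help this decision.

Go ahead with an ordinary carryover check.

1. Decide how much change in the GABA response your assay can tolerate.
2. Confirm that the confidence interval for the compound-to-vehicle current ratio around 100 nM fits within that margin.
3. On the first plate, compare wells containing the maximum expected residue with vehicle wells, matching solvent and exposure time. This also checks for interference with the plate readout.
4. If they agree within your margin, leave out the extra wash.

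Record the finding as no detectable modulation of α1β3 receptors under these conditions. Revisit it if you move to a line containing γ2.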